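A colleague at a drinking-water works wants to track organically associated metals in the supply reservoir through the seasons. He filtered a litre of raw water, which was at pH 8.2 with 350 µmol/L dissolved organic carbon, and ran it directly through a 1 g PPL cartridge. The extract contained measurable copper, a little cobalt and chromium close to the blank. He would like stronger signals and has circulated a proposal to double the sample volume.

Most organic ligands in fresh water are charged at pH 8, so they pass through PPL along with the metals they hold. Doubling the volume leaves that loss uncorrected.

He should instead adjust the filtrate to a measured pH of 2 with trace-metal-grade HCl. The cartridge needs methanol and then 0.01 M HCl before slow loading. Afterwards he should rinse it with two cartridge volumes of the dilute acid, dry it with nitrogen and elute with 5 mL or more of methanol.

Some complexes will dissociate, but the change in metal yield is the carbon gain multiplied by the change in metal per carbon. With about four times the carbon retained, copper should roughly double, cobalt should quadruple and chromium should rise tens of times. Copper loses this benefit at mid-estuarine salinity, which is no concern here.

Reservoirs may differ from rivers, so he should compare blank-corrected replicates at each pH. His report should state the extraction pH, and any work on intact complexes will also need an unacidified extract.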